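Seeing a yeast deletion strain from a library survive overnight drug treatment, you might conclude that the missing gene hardly matters for survival. Yet a newly made deletion can die under that treatment. Repeated growth of the library stock has probably favoured cells with compensating mutations.

Now consider mammalian cells given a gene editor with the delivery reagent polyethylenimine. The edited share can shrink even when the edit is harmless, probably because edited cells took up the most toxic reagent and fall behind. In both cases, whichever cells suffer least come to represent the experiment.

**Exercise**

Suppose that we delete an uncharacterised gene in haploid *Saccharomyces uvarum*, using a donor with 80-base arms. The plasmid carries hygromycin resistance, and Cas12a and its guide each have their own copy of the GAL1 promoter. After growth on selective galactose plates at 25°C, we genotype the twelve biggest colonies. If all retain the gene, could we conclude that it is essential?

**Solution**

The sample is chosen for vigour after a taxing treatment. Whenever some cells can evade such a treatment, they grow ahead, and it appears to have achieved less than it did.

The editing machinery corresponds to the toxic reagent, because it slows cells whether or not the edit does. The counterpart of a compensating mutation would be recombination between the promoters, probably disabling editing while leaving resistance. Twelve such colonies would retain even a dispensable gene, so essentiality doesn't follow.

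In *S. cerevisiae*, plasmids with two GAL1 promoters tend to give large, poorly edited colonies, and small ones are the better pick even for neutral edits. Size isn't a known guide with a single promoter. For *S. uvarum* this is a suspicion to test. Plate sparsely, wait for the small colonies, and genotype eight to twelve beside several large ones, using primers outside the donor arms. If the suspicion holds and the gene is dispensable, deletions should be concentrated among the small colonies.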